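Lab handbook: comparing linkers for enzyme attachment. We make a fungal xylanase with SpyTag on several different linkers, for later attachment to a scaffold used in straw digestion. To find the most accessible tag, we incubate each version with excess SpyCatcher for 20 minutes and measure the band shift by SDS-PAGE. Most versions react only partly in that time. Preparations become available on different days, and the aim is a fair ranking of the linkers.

1. Run every sample immediately after denaturing it. Have the gel ready, add SDS buffer at 20 minutes, heat at 95 °C for five minutes, and load. Coupling can apparently continue in stored boiled samples, possibly through SpyCatcher refolding, and reboiling cannot reverse it.
2. Use a fresh gel each day, with the same unreacted reference stock for each construct. Saving everything for one gel could favour the linkers tested first.
3. Calculate coupling as 1 − U/U0, where U is the unshifted xylanase intensity and U0 is the equally loaded reference. The reference accounts for staining differences between gels.
4. Validate any storage first, because the evidence is thin and the effects of time and temperature are unknown. Split an incomplete reaction and run it fresh and after the longest planned storage. Do likewise with partners denatured separately and then mixed. Require agreement within replicate variation and negligible conjugate in the mixture.
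5. Report unvalidated stored samples as upper bounds and repeat them, because no reliable correction factor exists.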